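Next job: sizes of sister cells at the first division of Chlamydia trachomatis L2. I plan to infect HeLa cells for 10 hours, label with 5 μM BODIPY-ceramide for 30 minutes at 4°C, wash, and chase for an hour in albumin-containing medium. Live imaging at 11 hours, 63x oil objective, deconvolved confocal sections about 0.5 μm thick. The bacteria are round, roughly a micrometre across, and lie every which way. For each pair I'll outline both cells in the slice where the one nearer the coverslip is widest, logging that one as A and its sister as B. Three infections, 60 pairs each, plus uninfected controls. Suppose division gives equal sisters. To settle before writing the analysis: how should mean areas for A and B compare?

Your rule treats the two sisters differently. A is always cut through its equator, whereas B is cut wherever that plane happens to meet it. Tilt can therefore only reduce B's area, and averaging 180 pairs won't cancel the error.

The effect is large at this scale. For spheres of radius 0.5 μm, a height difference of 0.3 μm leaves B with 64% of A's area, and at 0.5 μm the plane only grazes it. Touching, randomly oriented sisters differ in height by about 0.5 μm on average. Section thickness and axial blur will restore some of B's outline, and dropping pairs with an invisible B will narrow the gap, but neither removes it.

Expect mean A to clearly exceed mean B even with perfectly equal division. As a rough estimate, B will average half to three-quarters of A, depending on thresholding and exclusions. That would reproduce across all three infections and could easily pass for budding. Instead, collect stacks at about 0.2 μm steps and outline each sister at its own widest plane, or use only pairs whose centres lie at the same height. Equal sisters should then give approximately equal A and B means. Test asymmetry using within-pair size ratios against measurement error, since unequal sisters in random orientations would also give equal means.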